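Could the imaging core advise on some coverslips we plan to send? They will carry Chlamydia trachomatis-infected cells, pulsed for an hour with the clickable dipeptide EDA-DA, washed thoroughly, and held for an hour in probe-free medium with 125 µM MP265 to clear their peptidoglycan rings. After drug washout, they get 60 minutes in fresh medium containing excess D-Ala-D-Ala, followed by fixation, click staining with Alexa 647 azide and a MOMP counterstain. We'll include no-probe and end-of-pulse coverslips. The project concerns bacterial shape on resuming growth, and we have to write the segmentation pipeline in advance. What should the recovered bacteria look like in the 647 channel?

The obvious prediction is a dark 647 channel. Chlamydia has a narrow, rapidly remodelled peptidoglycan ring instead of a sacculus, MP265 clears it by inhibiting MreB, and replacement rings form without added probe. For those rings to be fluorescent anyway, some label would have to outlast the drug treatment somewhere else.

There is a plausible place. EDA-DA enters through the cytoplasmic pathway, where MurF builds it into the nucleotide pentapeptide precursor that becomes lipid II. Washing will not extract these intermediates from living bacteria. Inhibiting MreB should also curtail their consumption, so the probe-free hour may preserve labelled precursor instead of chasing it out. Loss of visible rings would not rule this out, since small precursors can be lost during fixation and permeabilization. On washout, that stock could feed the first new peptidoglycan.

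Would excess D-Ala-D-Ala prevent this? It should compete well with leftover free probe, but it cannot readily displace EDA-DA already built into a precursor, and it arrives only at recovery. It should therefore dilute later synthesis more than the first burst. Sixty minutes of turnover could remove some of that early material, and I don't know the pool size, so brightness is my main uncertainty.

On balance, I expect with moderate confidence that 647 signal will reappear in at least some recovered bacteria as puncta, arcs or thin rings, probably dimmer than at the end of the pulse. It should not outline the whole cell. I would segment shape on MOMP and measure 647 within those masks, allowing both positive and negative cells. I would also add a coverslip fixed at the end of MP265 treatment, so that rebuilt rings can be distinguished from rings that never cleared.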